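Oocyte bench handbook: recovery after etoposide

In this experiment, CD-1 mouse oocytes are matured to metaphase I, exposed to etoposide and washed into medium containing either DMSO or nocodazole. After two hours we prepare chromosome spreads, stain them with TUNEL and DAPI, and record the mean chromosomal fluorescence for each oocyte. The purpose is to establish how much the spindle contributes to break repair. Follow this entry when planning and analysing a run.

TUNEL intensity depends both on how many breaks exist and on how many get labelled. Damaged bivalents that recover without microtubules become disorganised, and their signal can sink below the DMSO value while substantial damage remains. Poor enzyme access is the likely cause, though it has not been measured directly.

1. **Prepare six groups.** Take undamaged, freshly damaged and recovered oocytes, each with and without nocodazole, and set some of each aside for comets. Validation must include damaged oocytes recovered in the drug. Nocodazole alone leaves structure normal, and fresh damage still labels in it, so those two controls can pass when the comparison has failed.

2. **Score structure before reading intensities.** Record the fractions of cruciform bivalents and of normal SMC3 and SMC4 axes. Where groups differ in structure, a difference in brightness cannot be trusted as a difference in damage.

3. **Run comet assays.** Lysis makes the measurement independent of enzyme access. Alkaline comets include single-strand lesions, so also run neutral comets whenever the conclusion concerns double-strand breaks specifically.

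4. **Calculate the fraction remaining.** Use (recovered − undamaged)/(freshly damaged − undamaged), separately for each assay and replicate. Accept improved repair only when comets support it. Weak TUNEL alongside lasting tails and disordered bivalents indicates missed damage.

5. **Check the biology.** Measure phosphorylated MDC1 on chromosomes relative to poles. Microtubules are needed to bring CIP2A–MDC1–TOPBP1 to chromosomes, so expect nocodazole to blunt the rise after damage, which argues against faster repair. Taxol is a helpful contrast because stabilising microtubules limits structural disruption.

6. **Limit conclusions from runs without comets.** Inspect the spreads for disorganisation, and report the lower signal as probable reduced labelling of altered chromosomes. Such a run demonstrates neither better nor worse repair. Do not rescale the values, because no correction factor is established.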